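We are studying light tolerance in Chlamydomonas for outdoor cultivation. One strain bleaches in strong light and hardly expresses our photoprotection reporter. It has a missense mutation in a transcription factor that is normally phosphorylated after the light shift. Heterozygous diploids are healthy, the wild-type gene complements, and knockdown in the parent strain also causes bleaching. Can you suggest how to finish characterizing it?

Ordinarily one would call this a broken activator, yet your evidence equally fits a repressor that light can no longer convert into an activator. Wild-type protein could mask it, and simply lacking induction would also cause bleaching.

Transform your knockdown construct into the mutant, with empty-vector and parental comparisons, and check that the transcript falls. A reporter that rebounds points to a gain of repressing function, although the cells may still bleach. Then disrupt the gene completely and assay several native targets beside the parent in dim and strong light. Those comparisons tell you its normal job.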